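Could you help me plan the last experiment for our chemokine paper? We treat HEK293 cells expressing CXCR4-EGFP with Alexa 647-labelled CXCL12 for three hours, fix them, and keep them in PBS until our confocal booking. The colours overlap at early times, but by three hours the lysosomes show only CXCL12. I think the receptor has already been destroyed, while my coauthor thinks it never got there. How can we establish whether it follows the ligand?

First check whether the tag is still in those lysosomes, by permeabilizing fixed cells at neutral pH. At pH 4.5–5, less than a tenth of EGFP fluoresces, whereas your ligand dye is unaffected. Fixing cells and keeping them in PBS does not guarantee that the green signal returns, so your images cannot yet support either explanation.

1. **Mark the destination.** Give cells dextran for an hour and chase for six hours before adding CXCL12. Buy the fixable form so that it stays put in detergent. Include cells without CXCL12 and cells without the construct.
2. **Fix two matched sets.** Use 3.4–4% paraformaldehyde for 15 minutes at your three-hour endpoint.
3. **Permeabilize only one set.** Apply saponin at 0.25 mg/mL in neutral PBS for 20 minutes at room temperature. This step matters most, because it lets buffer reach the compartment interiors.
4. **Stain and image.** Label the permeabilized set for LAMP-1. View both sets in neutral buffer with the same laser power, gain and display range.
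5. **Measure like with like.** Subtract background and compare EGFP within dextran masks in each set. LAMP-1 masks would add late endosomes, where the tag may be better preserved.

If saponin reveals EGFP, the tag reached lysosomes and survived there unseen. Your unstimulated cells will show whether that journey requires CXCL12.

If it reveals nothing, digestion remains possible. Repeat with lysosomal protease inhibitors and stain for CXCR4 itself before deciding that receptor and ligand separated. In either case, immunoblot total receptor over 24 hours. Falling levels favour degradation, although unchanged levels cannot rule out arrival.

In the paper, specify which cells were permeabilized and describe missing signal as "not detected". Evidence for this recovery is narrow and qualitative, so rely on your own matched sets, and offer residual acidity only as a possible mechanism.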